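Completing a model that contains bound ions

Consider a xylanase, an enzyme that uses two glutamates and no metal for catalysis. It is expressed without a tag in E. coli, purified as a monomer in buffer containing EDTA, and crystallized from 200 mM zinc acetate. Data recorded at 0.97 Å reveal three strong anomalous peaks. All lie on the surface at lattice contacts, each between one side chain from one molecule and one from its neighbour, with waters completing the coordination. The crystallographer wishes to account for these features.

The first consideration in assigning an ion is when its site could have been filled. An active site that accepts several divalent metals may be loaded inside the expression host, and its occupant may survive chelation. Manganese retained in this way by an M17 aminopeptidase can be mistaken for added zinc, since both give anomalous peaks near 1 Å and refinement conceals the difference. Such sites need fluorescence and diffraction data on either side of the zinc edge.

The xylanase sites, by contrast, are created by crystal packing. They did not exist in the cell or during purification, and they formed in a solution containing a vast excess of zinc. The added metal is therefore the right assignment, and the standard procedure is sufficient.

1. Refine the protein and calculate an anomalous difference map from data in which Friedel mates have been kept separate.
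2. Display the symmetry-related molecules and place one zinc ion at each unique peak. This step needs the most care, because a shared ion is easily built twice, once from each side of the contact.
3. Fit the coordinating side chains and waters. Add acetate only where the shape of the density supports it.
4. Refine with zinc scattering factors appropriate to the wavelength. Use Zn–O distances of about 2.0–2.1 Å, and make sure that bonds to the neighbouring molecule are not treated as clashes.
5. Refine each occupancy individually. Surface sites are often incompletely filled, so values below one are unremarkable.
6. Verify that each ion has a B-factor comparable to those of its ligands and that no substantial difference density remains.

The deposited entry should describe the three ions as zinc from the crystallization solution that mediates lattice contacts. No additional wavelength is required, and no biological role should be inferred from their presence.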